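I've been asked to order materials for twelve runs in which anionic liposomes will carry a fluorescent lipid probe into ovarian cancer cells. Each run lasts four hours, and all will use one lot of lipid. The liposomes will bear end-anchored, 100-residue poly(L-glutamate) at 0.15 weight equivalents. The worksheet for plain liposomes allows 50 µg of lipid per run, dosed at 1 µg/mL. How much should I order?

Variation between lots would be the usual headache, but we're using only one.

What I'm really doing is borrowing a dose from an uncoated particle for a thickly coated one. That assumes that a coat can't reduce binding. Yet closely spaced chains tethered at their ends probably make a hydrated fringe that keeps cells off an otherwise sticky surface.

Our polymer is near its maximum loading, so ordering 600 µg could leave me choosing between faint runs and too few. In one ovarian line, this graft gives about a tenth of bare association, even though the polymer gives a tenfold boost when adsorbed over poly(L-arginine).

I'll budget ten times the lipid, 6 mg, with 0.9 mg of polymer, plus pilot material. Recovering signal through dose is an extrapolation, so the pilot comes first: bare liposomes at 1 µg/mL beside grafted ones at 1, 3, 10 and 20 µg/mL in our cells. After correcting for autofluorescence and brightness, I'll interpolate the working dose and check viability. If the curve flattens too early, I'll propose bare or layered particles before booking the twelve runs.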